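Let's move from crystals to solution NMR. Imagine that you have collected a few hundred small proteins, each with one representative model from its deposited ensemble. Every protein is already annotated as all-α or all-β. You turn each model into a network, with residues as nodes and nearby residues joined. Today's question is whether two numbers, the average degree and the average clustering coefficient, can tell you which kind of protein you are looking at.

Most people would join Cα atoms within seven or eight ångströms, see the classes pile on top of each other, and go looking for cleverer descriptors. But think about what clustering counts. It counts triangles, and with that much reach, everything makes triangles. Pull in to about 5.5, and a helix still closes them through residues two and three apart, while a sheet closes few. That is probably why the very same averages start working. Pull in to 5.0, and you have little left but a string of beads.

So your first job is to try the whole range, 5.0 to 8.5, in tenths between five and six so that you don't step over the answer. Keep the neighbours along the chain.

Second, get your two numbers. Average degree is twice the links divided by the residues. For clustering, take a residue with d neighbours, count the t links among them, calculate 2t/[d(d−1)], and average across the protein.

Third, run a logistic regression on that pair at every distance. Choose your distance on training proteins, and grade each class on families the model has never seen. Use all those hundreds, because small samples can flatter you.

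Fourth, tell me how wide the window was. If you saw overlap, tell me at which distances.

Would you like more room for error? With complete heavy atoms, draw only these links: chain neighbours, any hydrogen-bond donor and acceptor within 3.8 ångströms, side-chain carbons of two hydrophobic residues within 5.0, oppositely charged side chains with nitrogen and oxygen within 6.0, and disulfide sulfurs within 2.2. Tune the hydrogen bonds first, where you have from about 3.4 to 5.0 to play with. Just joining all touching atoms won't do it.

A helix has the same basic geometry in solution, but these distances come from high-resolution, ligand-free crystals, so your withheld families must confirm them for NMR. And leave mixed folds out, because they overlap both groups.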